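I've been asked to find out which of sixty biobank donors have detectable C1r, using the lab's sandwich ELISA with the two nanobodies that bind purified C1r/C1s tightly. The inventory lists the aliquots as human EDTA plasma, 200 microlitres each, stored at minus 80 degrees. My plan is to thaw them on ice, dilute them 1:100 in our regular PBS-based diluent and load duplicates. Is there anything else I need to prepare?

I should think first about when this assay misses C1r. It does so in untreated serum, however well each nanobody binds purified protein, and adding EDTA brings the signal out. My best guess is that C1r is tucked away inside C1 for as long as calcium holds that complex together. If these were serum aliquots, I would be making diluent with 5 mM EDTA.

But this blood was drawn into EDTA. The pair detects C1r in EDTA plasma at 1:100 with no further treatment, and the signal is comparable to that from EDTA-treated serum. So I need neither a special buffer nor a preliminary plate comparing diluents.

That leaves the ordinary preparations. Sixty donors in duplicate take 120 wells, which means two plates, each with blanks, purified C1r and a C1r-depleted control handled to match the samples. I am only being asked about detection, so that is what I will report. I'll put 5 microlitres of each plasma into 495 microlitres of regular diluent and run the plates as planned.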